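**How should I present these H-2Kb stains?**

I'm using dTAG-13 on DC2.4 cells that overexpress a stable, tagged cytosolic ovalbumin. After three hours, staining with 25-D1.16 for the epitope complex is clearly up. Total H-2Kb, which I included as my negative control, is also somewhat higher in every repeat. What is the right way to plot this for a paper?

Most people would first divide by total H-2Kb, but that can cancel part of a real effect. Peptide supply appears to limit surface class I, so degrading one abundant protein with a strong epitope can raise its allotype's total. Evidence is limited, so test it by staining H-2Db and treating parental cells too. If only H-2Kb rises, and only in antigen-expressing cells, that supports extra peptide supply. Plot the complex signal after subtracting stained parental background, and show both totals separately.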